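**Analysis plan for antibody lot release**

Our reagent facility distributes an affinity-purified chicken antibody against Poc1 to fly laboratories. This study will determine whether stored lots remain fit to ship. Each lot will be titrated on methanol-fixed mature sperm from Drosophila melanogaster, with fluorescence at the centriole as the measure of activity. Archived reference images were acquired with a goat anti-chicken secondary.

**Detection.** The assay will contain no whole mammalian IgG. Most goat and donkey secondaries stain the sperm's centriolar region independently of the primary, so an inactive lot could pass. The archived images will therefore not define acceptance. We will use an alpaca anti-IgY VHH or, if none is available, label each lot directly to a comparable dye load.

**Qualification.** IgY and VHH conjugates appear not to bind this site nonspecifically, but experience is limited and direct labeling remains an inference. Every run will include VHH alone or equivalently labeled nonimmune IgY at matching concentration, processed and imaged like the samples. These blanks will be read on seminal vesicle sperm, because immature cells can appear negative despite faulty detection. A spot at the nuclear base invalidates the run.

**Decision.** We will compare blank-subtracted titration curves with those of a fresh reference lot whose specificity has been confirmed on sperm lacking the target. Acceptance limits will be fixed beforehand.

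**Scope.** Release assays on other tissues or species will retain their usual IgG secondaries and controls.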